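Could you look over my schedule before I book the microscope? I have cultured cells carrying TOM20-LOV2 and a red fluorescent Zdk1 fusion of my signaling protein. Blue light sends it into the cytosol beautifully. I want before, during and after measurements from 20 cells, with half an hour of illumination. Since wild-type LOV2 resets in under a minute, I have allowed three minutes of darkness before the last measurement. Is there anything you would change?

I would change the last measurement, because your protein may still be cytosolic then. Rebinding needs mobile cargo and accessible anchors, and plain TOM20-LOV2 tends to aggregate. Good release tells you little about the return trip.

Run a pilot with the full half hour of light, as dim as release permits. Step the light down over ten minutes and allow a good half hour of darkness. For each cell, divide the bleach-corrected cytosolic fall after illumination by the rise during it. A value near 1, with cargo visibly back on mitochondria, means full recapture. If you see that consistently, keep your construct. The concern rests on one cargo in one cell line, and yours may behave better.

Otherwise, rebuild the anchor with moxBFP between TOM20 and LOV2 and a coiled-coil linker on either side of it. Image the blue tag last, since exciting it activates LOV2. Even then, expect to lose about half the cells, so book time for at least 40. Use only cells that recapture for your comparison, and report how many you dropped.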